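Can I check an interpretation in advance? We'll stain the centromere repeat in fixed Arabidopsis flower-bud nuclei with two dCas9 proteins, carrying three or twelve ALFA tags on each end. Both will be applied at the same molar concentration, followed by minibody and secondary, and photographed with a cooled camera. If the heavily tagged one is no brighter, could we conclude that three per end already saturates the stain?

Unequal dosing would be the usual objection, but matching by molarity takes care of that.

The difficulty is that you have two widely separated settings of something that can both help and harm. Similar readings at the extremes fit a plateau, but they fit a hill between them just as well.

Extra ALFA tags help by recruiting antibody, and in excess may harm by impairing dCas9. That explanation is tentative, but twelve per end does label more weakly, with more background, than six per end. You'd be mistaking the far slope for saturation, and settling for half the attainable signal.

So no, you couldn't. Under minibody and secondary, brightness keeps rising almost proportionally from three tags to twelve in total, and six on each end gives about double what three on each end does. Inserting short linkers in your smaller protein won't measurably close the gap. Make the six-plus-six version and stain it alongside the others at equal molarity, with a no-guide control for each. Compare focus brightness and nuclear background in 25 to 50 nuclei apiece before choosing.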